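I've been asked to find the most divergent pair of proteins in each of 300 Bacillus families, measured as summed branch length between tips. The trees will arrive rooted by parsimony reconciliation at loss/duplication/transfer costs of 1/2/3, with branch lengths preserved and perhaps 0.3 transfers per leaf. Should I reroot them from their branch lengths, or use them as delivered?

These roots will come from a score that admits plenty of cheap transfers, which probably lets wrong positions fit. Many may sit too close to the tips. If I needed ancestry, costs of 1/2/5 would be better, and at this transfer rate minimal ancestor deviation would beat even those.

For a misplaced root to hurt, however, my measurement must depend on it. The path between two tips has the same length wherever the tree is rooted, so rerooting cannot change any pair's rank. I'll use the trees as delivered, compute the pairwise distances, and report each family's maximum.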